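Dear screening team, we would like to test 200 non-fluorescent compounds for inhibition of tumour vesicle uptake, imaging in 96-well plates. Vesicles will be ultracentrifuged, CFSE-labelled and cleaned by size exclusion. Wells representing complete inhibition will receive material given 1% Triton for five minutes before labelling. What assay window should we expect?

Compounds that glow are the usual headache, but yours do not. Our concern is a zero manufactured by damaging the sample, because what an instrument detects can be much hardier than the whole. Some cleaned alkaline DNA extracts, for unexplained reasons, suit sequencing methods needing the very strand pairing that alkali disrupts. In your case, stainable particles could pass through both detergent and column, raising the floor until a workable screen looks useless.

There may be almost no window. With untreated wells at 100, be ready for Triton wells near 100, even if dye-only and medium-only wells are dim. Surviving vesicles or protein aggregates could be responsible. Please set the floor with dye-only wells and confirm the range with a vesicle dilution series. Before using Triton wells as zero, verify particle removal by counting, eluate fluorescence and electron microscopy.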